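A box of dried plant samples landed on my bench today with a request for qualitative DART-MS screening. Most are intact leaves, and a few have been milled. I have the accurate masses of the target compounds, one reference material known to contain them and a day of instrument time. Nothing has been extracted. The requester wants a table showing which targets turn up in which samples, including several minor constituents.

The table is only useful if each spectrum belongs to its own sample. I would never put the milled material loose in the gas, but I am tempted to hold up the leaves in forceps. That would be a mistake, because dry leaves can scorch and lose particles too. Anything that settles in the inlet may then reappear under the next sample's name. Both kinds need a porous wrapper that keeps the solids and releases the desorbed compounds.

I will put on gloves and make cones from 7 cm qualitative cellulose filter discs, 80 g/m², folding each in half and in half again. Each gets 10 mg of leaf or 20 mg of powder right down in the tip. I will close it by clamping, with no staples or adhesive.

Placement comes next. I want a 3 cm gap between source and inlet, the filled tip on the centre line of the gas, and the holder out of the flow. A height stop will make that repeatable. I will use a printed frame with an open window, since an ordinary clamp is unproven.

My first runs will last 30 seconds in positive mode with 3 L/min helium. Leaves start at 350 °C with the grid at 50 V, and powders at 200 °C and 350 V. These may not be ideal on our instrument, so I will run the reference in triplicate and vary height and temperature until the faintest target reliably clears a signal-to-noise ratio of 3. Staying within 400 °C and one minute should limit heat damage.

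Each setting needs an empty mounted cone, where ambient ions near m/z 114.091, 149.023 and 279.159 would be unsurprising. After intense samples I will repeat the blank and look for debris and browning.

Minor ions could fall to roughly a third of their bare signal-to-noise, so trace questions will go to extraction and LC-MS/MS.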